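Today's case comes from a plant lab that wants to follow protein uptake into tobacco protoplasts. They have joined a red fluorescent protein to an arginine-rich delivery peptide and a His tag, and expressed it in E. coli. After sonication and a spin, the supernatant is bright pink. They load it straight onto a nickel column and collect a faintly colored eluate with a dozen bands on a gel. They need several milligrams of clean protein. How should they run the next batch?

You may want to add nuclease and work faster, but that could miss the main loss. Cationic fusions can be soluble and still run through nickel resin, possibly because the tag is masked. Look for that pink color in the flow-through.

The change to make comes before the spin. Lyse in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. Add one volume of 2% sarkosyl, a mild anionic detergent, to nine volumes of crude lysate. Mix gently for 15–18 hours at room temperature. Only then do you centrifuge, filter, load and wash. Elute with a gradient to 500 mM imidazole and 0.2% sarkosyl in the same Tris and salt, and dialyze the detergent away before it meets a protoplast.

Capture and purity can rise greatly while the protein stays folded. The evidence covers few proteins, however, so leave part of the lysate untreated and blot both flow-throughs and washes. Check also for clipping, for aggregation by light scattering, and for fluorescence per mole of target.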